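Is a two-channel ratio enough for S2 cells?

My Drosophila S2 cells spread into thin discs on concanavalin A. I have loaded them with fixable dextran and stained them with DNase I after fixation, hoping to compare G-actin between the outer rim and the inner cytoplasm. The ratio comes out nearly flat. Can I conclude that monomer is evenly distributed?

Extract a sister coverslip alive and measure what staining remains before you conclude anything. DNase I labels mitochondria and filament pointed ends too, so a flat ratio can conceal a gradient.

Use 1% Triton X-100 for 3–5 minutes in a buffer of 100 mM PIPES (pH 6.9), 5 mM EGTA, 5 mM MgCl2, and 4% PEG 35,000, plus phalloidin and taxol at 10 µM each. Match the osmolarity to your cells. Rinse once, fix, and stain and image in parallel with an ordinary fixed-first coverslip.

For rim and interior separately, divide the extracted cells' average DNase I signal by the ordinary cells' average. Subtract background first and stay off the nucleus. Don't normalize these averages to dextran, which escapes during extraction.

If the interior retains the greater fraction, your flat ratio probably hides monomer enrichment at the rim. If the rim does, the bias runs the other way. You might expect the filament-rich rim to win, but in growth cones the organelle-packed center seems to. That is thinly documented, so publish your own fractions with the ratios.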